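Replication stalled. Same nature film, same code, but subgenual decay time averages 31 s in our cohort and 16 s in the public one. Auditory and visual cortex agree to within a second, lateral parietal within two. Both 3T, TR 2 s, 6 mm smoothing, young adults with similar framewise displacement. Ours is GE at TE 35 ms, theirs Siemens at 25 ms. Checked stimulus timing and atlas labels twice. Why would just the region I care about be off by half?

My best bet is susceptibility dropout. Subgenual cortex sits just above the sphenoid sinus, and loses considerably more signal at TE 35 ms than at 25 ms. With smoothing suppressing thermal noise, what remains can be dominated by slow drift and by field changes from breathing and small movements, lengthening the decay even with matched framewise displacement. Your other regions have ample signal at either TE, so they agree. Poor signal doesn't lengthen decay in every dataset, and can shorten it where thermal noise dominates, so check the direction in both cohorts.

Start by comparing unsmoothed mean EPI images and tSNR maps with the subgenual mask overlaid. Within each cohort, plot decay time against tSNR and against subgenual intensity divided by that person's cortical median. Longer decays in people and voxels with less signal would support dropout. Then apply one coverage rule to both cohorts, say keeping voxels above 50% of the cortical median, and repeat at 70%. Mask before smoothing, since 6 mm mixes bad voxels into good ones. Use identical detrending and CSF and white matter regressors, and see whether the gap closes.

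The next candidate is distortion, which can put different tissue under a correct atlas label. Compare phase-encoding direction, readout time and field map correction, and inspect individual EPIs against their T1s. If you lack field maps, try fMRIPrep's SyN correction on both datasets. Also confirm that the public data weren't already filtered or denoised.

Finally, the estimator may be magnifying a modest difference, since long decays are poorly constrained by one film. Look at individual autocorrelation curves and cohort medians, as a few failed fits could produce that mean.

For the replication, trust regional ordering more than seconds, and ask whether subgenual cortex stays slower than sensory cortex in voxels matched on tSNR. Also regress tSNR out of each cohort's voxel decay map and correlate the subgenual residuals. Agreement shows structure beyond tSNR, though artefacts tied to anatomy can replicate too.

If little usable signal survives, report the region as unmeasurable with this protocol, and don't assume 16 s is right either. Scanning a few people at both TEs would test the explanation directly. For new data, use multi-echo or a TE near 25 ms, with slices around 2 mm.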